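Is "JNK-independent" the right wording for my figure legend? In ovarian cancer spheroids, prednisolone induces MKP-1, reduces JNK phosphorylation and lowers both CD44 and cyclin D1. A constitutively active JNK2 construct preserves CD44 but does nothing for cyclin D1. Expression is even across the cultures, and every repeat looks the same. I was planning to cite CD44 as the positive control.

Your data support only "active JNK2 was insufficient to preserve cyclin D1." CD44 shows that the construct can do JNK2's work. JNK1 is still switched off, and cyclin D1 may be its responsibility.

Check that your spheroids express other JNKs and that prednisolone inhibits them. If so, the most informative experiment is to knock down each isoform alone, confirm specificity, and compare both proteins on one blot. A split in function predicts that CD44 falls with JNK2 loss and cyclin D1 with loss of a relative. Use combined knockdowns if the single ones have no effect.

Alongside that, apply two unrelated pan-JNK inhibitors without steroid. Then deplete the glucocorticoid receptor and MKP-1 separately during treatment, bearing in mind that MKP-1 also inactivates p38 and ERK. If the inhibitors mimic prednisolone, the upstream knockdowns blunt it, and cyclin D1 follows JNK1, write "most likely through JNK1" and check with active JNK1.

Reserve "JNK-independent" for when verified blockade of every JNK leaves cyclin D1 unchanged, or restoring them all still fails.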